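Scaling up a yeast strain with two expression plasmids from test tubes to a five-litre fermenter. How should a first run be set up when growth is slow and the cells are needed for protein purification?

I'd run a simple batch culture in selective medium, with about 3 litres in the vessel, and harvest before growth stops. Plasmid loss is the main risk, so keep both selections throughout and use a large inoculum. These settings assume S. cerevisiae.

- Start from a fresh selective plate, grow 10 ml, then expand to 300 ml in a baffled 2-litre flask. Inoculate from log phase to an OD600 of 0.2 to 0.3.
- Use 6.7 g/l yeast nitrogen base with ammonium sulphate, double-strength dropout mix and 2% glucose. Sterilise the sugar separately and filter the supplements.
- Hold 30°C, or the strain's preferred temperature, and pH 5.5 with 2 M KOH, because synthetic medium acidifies quickly.
- Supply air at one vessel working volume per minute, and stir at 300 to 800 rpm to keep dissolved oxygen above 30%. Add about 0.1 ml/l antifoam.
- For GAL promoters, grow in 2% raffinose instead, then add 2% galactose at an OD600 near 1. Sample from 4 to 16 hours to find the best induction time.

Measure the doubling time in the seed flask so you can plan the harvest. At four hours per doubling, going from 0.25 to 4 takes 16 hours plus any lag. Expect very roughly 5 to 10 g of wet cells per litre, and blot a few time points, since the densest culture may not give the most intact protein.

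Chill, spin at 4,000 g for 10 minutes, wash in cold water and freeze as droplets in liquid nitrogen. If you need intact organelles, process the cells fresh. Plate a final sample on YPD and double-selective agar to measure plasmid retention, and keep a parallel shake flask to show whether any trouble comes from the fermenter.

If biomass is short but retention is good, move to a slow sugar feed next time. Rich medium may give more cells if both plasmids are essential for survival, but avoid it if they carry overlapping pieces of one essential gene. Recombination may rebuild that gene, letting faster cells that need only one plasmid spread even overnight. For such a strain, keep both selections, increase the volume and blot each harvest to confirm that the unsplit protein is absent.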